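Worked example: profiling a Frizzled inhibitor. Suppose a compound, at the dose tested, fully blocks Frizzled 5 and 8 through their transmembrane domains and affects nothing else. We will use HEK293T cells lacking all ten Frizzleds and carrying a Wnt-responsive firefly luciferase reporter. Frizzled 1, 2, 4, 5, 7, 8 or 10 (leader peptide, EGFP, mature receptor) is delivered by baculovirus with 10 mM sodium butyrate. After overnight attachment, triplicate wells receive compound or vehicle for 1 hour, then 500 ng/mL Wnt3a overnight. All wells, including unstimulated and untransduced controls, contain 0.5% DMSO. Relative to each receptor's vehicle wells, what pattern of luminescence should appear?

Without Frizzleds, these cells cannot relay Wnt3a to β-catenin, although they retain LRP5/6 and the downstream machinery. Each of the seven receptors can restore that link, so the Wnt response in each well depends on the one delivered. The compound binds the transmembrane domain, away from the N-terminal EGFP, and has an hour to act before the ligand arrives.

Butyrate deserves a thought, because it inhibits histone deacetylases and can raise reporter output as well as receptor expression. However, compound and vehicle wells receive the same butyrate, virus and DMSO, and a blocked receptor still cannot transmit the Wnt signal. Normalising each receptor to its own vehicle wells also accounts for differences in expression and responsiveness to Wnt3a. Untransduced cells should show no induction, and unstimulated wells define the floor.

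Luminescence should therefore fall to about the unstimulated background for Frizzled 5 and 8, and stay at about 100% of vehicle for Frizzled 1, 2, 4, 7 and 10.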